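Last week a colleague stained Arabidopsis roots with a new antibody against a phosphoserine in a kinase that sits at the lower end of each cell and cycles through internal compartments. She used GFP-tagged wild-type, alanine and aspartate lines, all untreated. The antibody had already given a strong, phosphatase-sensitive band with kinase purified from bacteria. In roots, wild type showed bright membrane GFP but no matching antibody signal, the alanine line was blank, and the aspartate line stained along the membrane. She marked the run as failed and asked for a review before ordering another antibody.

GFP reports all of the tagged kinase, whereas the antibody reports only molecules carrying its epitope. If phosphorylation accompanies departure from the membrane, the brightest pool can be unstained while a small, short-lived phosphorylated pool lies elsewhere. Some antibodies also bind an aspartate mimic well, and phosphatases cannot erase that epitope. Her run may therefore be sound. The bacterial band promises nothing about roots, because kinases can leave bacteria already phosphorylated.

She should do the following before replacing anything.

1. Blot wild-type, phosphatase-treated, alanine and aspartate proteins together. If the mimic is recognized while the dephosphorylated and alanine forms are weak or blank, try it as a positive control for detection. It does not demonstrate phosphorylation.
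2. Compare how the variants move. Slower internalization of the alanine form suggests looking inside the cell.
3. Stain wild type with and without a trap for that pool. If trafficking is sensitive to brefeldin A, start with 10 µM for 30 minutes. Measure intensity and colocalization with GFP separately at the membrane and in the interior.
4. Give the same treatment to the alanine line and to a knockout that also lacks relatives sharing the epitope. Verify the alanine line in tissue, since endogenous relatives may add signal.
5. Compare mimic and wild-type membranes. Staining of the mimic there argues against poor antibody penetration.
6. Set thresholds from these controls over independent runs.

Once the antibody is validated, she should accept runs in which mimic staining follows GFP, treated wild type gains internal signal on GFP, and treated negatives show no comparable gain. She should reject runs in which established positives fail or negatives reproduce the pattern. Blank untreated membranes are no reason for rejection.

This approach rests on one antibody and overexpressed protein, so her own controls must confirm it. Treatment might induce phosphorylation, and epitopes can be masked, so internal staining alone would not prove that phosphorylation releases the kinase.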